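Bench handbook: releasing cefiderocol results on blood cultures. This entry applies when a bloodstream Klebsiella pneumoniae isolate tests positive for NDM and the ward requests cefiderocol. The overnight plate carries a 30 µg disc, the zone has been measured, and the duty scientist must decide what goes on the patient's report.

The usual practice of confirming only zones within the area of technical uncertainty (ATU) fails here, because smaller zones are often falsely resistant too.

1. Release susceptible zones outside the ATU, since these appear dependable.
2. Mark all others pending, however small, because a false resistant report removes one of the patient's few options.
3. Run microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, because drug uptake depends on iron availability.
4. Let the minimum inhibitory concentration decide, since true resistance does occur. Report ≤2 mg/L as susceptible and higher values as resistant, subject to current breakpoints.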